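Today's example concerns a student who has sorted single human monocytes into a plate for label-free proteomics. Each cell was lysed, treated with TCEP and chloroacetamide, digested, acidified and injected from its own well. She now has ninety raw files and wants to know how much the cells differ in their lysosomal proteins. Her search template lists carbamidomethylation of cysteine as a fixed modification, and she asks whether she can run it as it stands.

She can, and I want you to see why. Always ask what state the cysteines were in when they reached the column.

Many single-well protocols leave out both reduction and alkylation. Cysteines then stay in disulfides or oxidize, and their peptides go unidentified. In those protocols, you can put DTT in the digestion mix, let the final acidification preserve the free thiols, and search with cysteine unmodified. Laboratories have had mixed results with that, so you would first test it against wells without DTT.

But look at what went into her wells. TCEP opened the disulfides, and chloroacetamide capped the thiols. Her cysteines are already protected, and each capped residue carries the extra 57 daltons that the template expects. If she removed that modification, the software would look for the wrong masses and miss those peptides.

So she keeps fixed carbamidomethylation, searches all ninety files, and does her ordinary quality checks. Then she can get on with comparing lysosomal proteins, and her next plate needs no added DTT.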